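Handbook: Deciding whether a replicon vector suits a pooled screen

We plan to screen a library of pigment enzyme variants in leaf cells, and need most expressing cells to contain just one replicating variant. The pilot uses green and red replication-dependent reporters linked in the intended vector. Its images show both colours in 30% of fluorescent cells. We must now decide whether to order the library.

1. Split the pilot counts into green-only (G), red-only (R) and double-positive (B). Linked reporters can found unequally, hiding multiple founders in single-colour cells.

2. Compute mean founders per repeat as λ = ln(1 + B/R) + ln(1 + B/G), which assumes independent Poisson founding but allows unequal shares.

3. Judge the vector by λ/(exp(λ) − 1), the single-founder fraction of expressing cells. Your 30% implies about half with even shares, but only a tenth at 10:90.

4. Repeat with separate plasmids before ordering, since library variants will arrive separately.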